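In 64-channel recordings of normally sighted young adults fixating gratings that change 20 times per second, sweep steady-state visual evoked potentials concentrate at Oz. Compared with the usual whole-head average, referencing these recordings to a small occipital cluster that includes Oz raises z-scores and makes contrast and orientation thresholds more repeatable within a session.

A likely explanation is that this reference, an approximate Laplacian, subtracts proportionally more noise than signal. Whether it mainly cancels shared posterior activity or avoids importing distant muscle and movement artifacts is not established.

Subtract the mean of O1, O2, Oz, POz and Iz from each channel. Including Oz does not lower its own z-score: its new value is 0.8 × (Oz − mean of the other four), and that scale factor cancels. Never average these five re-referenced waveforms, because they sum to zero.

One workable pipeline around that step is as follows.

1. Repair bad channels, then re-reference.
2. Average the one-second epochs for each sweep step in the time domain, then take the Fourier amplitude at 20 Hz.
3. Compute z = (amplitude − noise mean) / noise standard deviation, using six bins per side and skipping 19 and 21 Hz.
4. For each participant and condition, choose the electrode with the highest mean z over the more visible half of the sweep.
5. Moving from strong to weak stimuli, place the threshold at the last nonsignificant step with at least three of the four preceding steps above z = 2.33.

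Expect some unreliability to remain, especially for orientation. In healthy young adults, these thresholds also indicate poorer sensitivity than behavioral thresholds for static gratings and track them poorly, so do not substitute one for the other.

The whole-head average remains fine for confirming an already clearly significant response, or for measures in which the reference cancels, such as the difference between two electrodes' waveforms.

For infants, patients, other stimulation rates or montages, or broad or lateralized responses, analyze the same recordings with both references. Compare z-scores, failed estimates and agreement between repeats, and adopt the cluster if z-scores rise and agreement is at least as good. For comparisons across days, run this check with repeats from different days.

For contrast and orientation thresholds from central gratings changing 20 times per second in healthy young adults, reference to the five occipital electrodes, Oz included, from the start.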